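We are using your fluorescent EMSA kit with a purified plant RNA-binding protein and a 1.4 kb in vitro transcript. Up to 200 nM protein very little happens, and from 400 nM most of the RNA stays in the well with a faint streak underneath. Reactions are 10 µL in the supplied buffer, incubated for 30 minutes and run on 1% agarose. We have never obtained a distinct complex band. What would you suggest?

Your protein is probably binding, with many copies coating each transcript and linking them into complexes too large to enter the gel. A 1.4 kb RNA offers so many sites that a single distinct band is unlikely. We would first try a 50 to 200 nt fragment containing the suspected site, on 5 to 6% native acrylamide in cold 0.5x TBE. If the site is unknown, screen overlapping fragments.

If you need the full transcript, titrate from 150 to 500 nM in 50 nM steps, as cooperative binding can have a narrow window. At 400 nM, try heparin at 1, 10 and 100 µg/mL to suppress nonspecific binding, and use 0.7% agarose. Competitor tRNA also works, but will show up with a general RNA stain.

The other possibility is that the protein itself aggregates. Incubate it in binding buffer without RNA, spin for 10 minutes at top speed and check the supernatant by SDS-PAGE, scaling up for detection. If protein is lost, add 50 to 100 mM extra KCl and 0.01% Tween 20.

Include one 400 nM reaction treated with SDS and proteinase K, which should restore the free band and confirm that protein is holding intact RNA in the well. If bands remain elusive, quantify free RNA loss for an apparent affinity, or use filter binding.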